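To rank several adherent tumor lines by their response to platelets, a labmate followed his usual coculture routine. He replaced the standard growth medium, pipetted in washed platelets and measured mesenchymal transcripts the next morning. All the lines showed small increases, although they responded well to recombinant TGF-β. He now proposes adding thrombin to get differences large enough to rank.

Thrombin would bypass activation by the tumor cells, which is part of what he wants to compare. He should first address the calcium in his medium. It can blunt induction, probably by allowing nonspecific platelet activation before contact with the monolayer.

The remedy to try is EGTA, delivered just ahead of the platelets. He should look up the medium's calcium concentration and build a tight dose series around an equimolar amount, including zero. For DMEM, that means centering on 2 mM and expecting little induction to survive beyond 3 mM. Media with less calcium need lower doses.

At every concentration, he should compare buffer, platelets and TGF-β at 20 ng/mL, collecting RNA at 18–20 hours. The right concentration maximizes the platelet effect while the cells stay attached and both controls stay unchanged. This approach has had little testing and its mechanism is unconfirmed, so he should verify the benefit in each line.

Only then should he rank them, reporting baselines too, because cells already rich in vimentin may show modest fold increases.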